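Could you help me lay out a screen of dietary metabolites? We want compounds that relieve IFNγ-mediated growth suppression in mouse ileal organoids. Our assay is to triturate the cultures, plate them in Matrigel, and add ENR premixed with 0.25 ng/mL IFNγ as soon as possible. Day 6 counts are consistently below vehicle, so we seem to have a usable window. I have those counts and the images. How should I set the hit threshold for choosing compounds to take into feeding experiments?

Hold off on a threshold until you know whether that window survives a recovery period. IFNγ at your dose reduces establishment when it meets newly torn fragments, but not once they have rested for 90 minutes. Your screen could therefore select compounds that protect against passaging injury. Vehicle wells do not remove this problem, as they never experience the combination of damage and cytokine.

Rebuild the assay as follows.

1. Pool the fragments, write down when you triturated, and plate roughly 100 in each 30 µL dome.
2. Cover the set domes with 500 µL of ENR without cytokine. Leave all wells for the same interval, at least 90 minutes and conveniently 24 hours. This is the change that matters most.
3. Count the established organoids, then supply 0.25 ng/mL IFNγ or vehicle. Replace the medium two days later.
4. Go back to plain ENR after four days of treatment. Stem cells can decline by five days, although four is only a practical compromise.
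5. Score number for survival and area for growth on day 6.
6. Passage at equal ratios on day 7, count three days afterward, and divide treated by vehicle counts to get relative growth.

Run your present immediate dosing alongside, with its own vehicle, because the recovery interval has limited support and needs confirming in your line. For each arm, divide viable organoids by fragments plated. A deficit found only with immediate dosing means your window was injury-dependent toxicity. If the rested arm also loses organoids, extend the rest or reduce the dose.

Be prepared for low-dose IFNγ to leave counts unchanged in complete ENR. If area and regrowth are also unaffected, there is no growth suppression here for a metabolite to relieve. Set a threshold only around a deficit that remains in recovered cultures. Keep the original format only if protection during acute injury is what you want the feeding experiments to address.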